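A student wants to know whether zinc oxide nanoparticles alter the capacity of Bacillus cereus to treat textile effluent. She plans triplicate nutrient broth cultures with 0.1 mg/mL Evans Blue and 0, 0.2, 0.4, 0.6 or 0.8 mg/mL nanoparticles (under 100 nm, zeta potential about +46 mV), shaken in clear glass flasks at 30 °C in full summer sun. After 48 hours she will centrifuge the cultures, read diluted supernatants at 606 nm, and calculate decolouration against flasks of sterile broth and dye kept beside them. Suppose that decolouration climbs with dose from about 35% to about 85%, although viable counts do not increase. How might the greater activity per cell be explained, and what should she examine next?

The reading at 606 nm counts only intact dye left in the supernatant, so every route out of that pool is credited to the bacteria. On mixing, Evans Blue, an anion with four sulfonate groups, can bind the positively charged particles and later leave with the pellet. Broth components will compete for that surface, so this loss may be partial.

During incubation, sunlight supplies near-ultraviolet light that passes through glass and excites zinc oxide, generating oxidants that destroy the chromophore. Broth will scavenge some, but two summer days with particles at two to eight times the dye's mass could plausibly account for the whole 50-point rise. Both losses should grow with dose and need no cells. The sterile reference contains no particles, so it corrects for neither.

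The likeliest explanation is therefore photocatalysis plus adsorption, and greater activity per cell has not been shown. She should next run sterile broth, dye and particles at every dose, in sunlight and darkness, alongside matching cultures. Dark sterile loss estimates adsorption, which recovery of blue dye from the pellet with alkali would confirm, while the additional loss in light estimates photocatalysis. Only removal beyond these matched controls can be attributed to the bacteria, with the dark series giving the cleanest comparison.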